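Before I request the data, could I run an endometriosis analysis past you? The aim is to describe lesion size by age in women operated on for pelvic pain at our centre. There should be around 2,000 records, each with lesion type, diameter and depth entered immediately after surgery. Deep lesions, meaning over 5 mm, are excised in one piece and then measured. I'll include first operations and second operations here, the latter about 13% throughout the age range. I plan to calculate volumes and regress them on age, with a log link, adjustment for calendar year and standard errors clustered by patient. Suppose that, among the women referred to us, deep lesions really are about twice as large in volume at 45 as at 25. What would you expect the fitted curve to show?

Calculating volume from diameter and depth works best for discrete nodules with measurable boundaries and reasonably consistent shape. Deep lesions excised whole fit that description fairly well. They are somewhat irregular and shrink after excision, but a constant proportional error only moves the intercept under a log link. To erase a doubling, the error would have to differ twofold between ages, which nothing here suggests.

Second operations might find smaller lesions because earlier ones were removed. However, they make up about 13% at every age. Even if their lesions had half the volume, the mean would fall by about 6.5% throughout, leaving the age ratio intact. If that halving applied only at 45, the ratio would still be about 1.87. Clustering handles the dependence between records from the same woman.

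I would expect the curve for deep lesions to rise and recover roughly the twofold difference between 25 and 45. With age entered linearly, that means a coefficient near 0.035, or about 3.5% more volume per year, equivalent to about 26% in each linear dimension over the twenty years. It will describe size by age among the women you operate on, which is your stated aim.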